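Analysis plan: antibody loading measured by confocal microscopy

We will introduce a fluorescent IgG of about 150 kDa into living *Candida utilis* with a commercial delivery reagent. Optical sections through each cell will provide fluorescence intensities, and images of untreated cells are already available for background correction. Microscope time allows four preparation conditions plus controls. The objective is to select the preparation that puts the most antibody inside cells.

Conditions. All four will use intact cells and Xfect, crossing buffer (PBS or salt-free 10 mM MES, pH 6.0) with growth phase in YPD (early or mid-log). Buffer is the primary contrast because it is likely to matter most. We expect early-log cells in MES to rank first, but that expectation comes from enzyme cargo, so we will estimate the antibody's gain directly.

Omitted condition. Antibody size might seem to call for a spheroplast arm. However, Xfect carries β-galactosidase, three times heavier, into this yeast about equally with or without its wall. Digestion would spend scarce imaging time on fragile cells without an established advantage.

Loading. We will complex 4–5 µg of IgG with Xfect for 30 minutes at room temperature, expose cells at 4 × 10⁷ per mL for 60 minutes, and wash with PBS.

Endpoint. We will measure interior fluorescence, excluding the rim where antibody can stick, and subtract matched antibody-only controls. Independent cultures will serve as replicates. Interior signal may be endosomal, so any claim of cytosolic delivery will require evidence of target binding there.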